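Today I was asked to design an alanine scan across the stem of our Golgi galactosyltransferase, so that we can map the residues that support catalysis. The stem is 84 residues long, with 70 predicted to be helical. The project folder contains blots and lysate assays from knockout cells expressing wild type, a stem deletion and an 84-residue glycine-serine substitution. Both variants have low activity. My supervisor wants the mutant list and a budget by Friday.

Before pricing dozens of mutants, I need evidence that there are essential residues to find. The deletion may simply be too short. The substitution may be too long, because flexible residues extend to about 3.5 Å each whereas helical ones cover 1.5 Å. Neither isolates sequence.

The missing construct lies between them. I estimate (1.5 × 70 ÷ 3.5) + 14 = 44 residues. That is only a rough guess from maximum reach, so I will run linkers of 4, 44 and 84 together with wild type. I will compare cellular glycosylation, Golgi versus endoplasmic reticulum staining, and activity per enzyme, including fragments large enough to hold the catalytic domain.

The strongest performer decides the budget. If it rescues fully, no native stem side chain is essential for activity in our assay, and the money is better spent on stability chases and assembly pull-downs. Otherwise I will try nearby lengths, single-helix deletions and a soluble stemless version before choosing a region to scan. Friday's proposal will make the scan conditional on that outcome.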